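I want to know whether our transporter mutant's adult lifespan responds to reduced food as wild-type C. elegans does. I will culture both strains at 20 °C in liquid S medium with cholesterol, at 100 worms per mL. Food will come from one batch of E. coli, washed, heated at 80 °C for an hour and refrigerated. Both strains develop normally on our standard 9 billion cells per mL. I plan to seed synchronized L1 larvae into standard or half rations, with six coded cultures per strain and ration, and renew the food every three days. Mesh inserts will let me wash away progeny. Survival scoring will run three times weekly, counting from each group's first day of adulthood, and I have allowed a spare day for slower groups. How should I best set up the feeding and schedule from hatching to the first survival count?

My question concerns adult lifespan, but seeding L1 larvae into half rations would also restrict food throughout development. I know that both strains develop normally at 9 billion cells per mL. I have no such knowledge at 4.5 billion, and heat-killed bacteria are a poorer food than live ones and cannot regrow. A transporter mutant might have less nutritional margin than the wild type.

The other feeding risks look small. One bacterial batch keeps food quality comparable between groups, and the inserts let me remove progeny that would compete for it. At 100 worms per mL, even the half ration supplies 45 million cells per worm at each renewal, so outright exhaustion worries me less than slower intake at the lower concentration.

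What would slower intake do to larvae? They might mature several days late, become smaller adults, or arrest, possibly as dauers. My spare day covers only a modest delay. Counting from adulthood aligns the clocks, but it cannot undo a different upbringing, and if some larvae never mature, I would be scoring a selected subset. Should this affect the mutant more, I would see a difference between strains in their response to food and wrongly attribute it to adult ageing. Six coded cultures would simply reproduce that bias. I cannot say that it will happen, but avoiding it costs little, and my question does not require larval restriction.

I will therefore raise all synchronized L1 larvae on the standard ration at 20 °C, renewing food on the usual schedule. When each strain reaches young adulthood, judged by vulval maturity rather than elapsed hours, I will wash the worms and divide them randomly among six standard and six half-ration coded cultures at 100 per mL. Both rations get the same wash, so handling is equal and carried-over food is removed. That day is day zero, with food renewed every three days thereafter and the first survival count at the next of my three weekly sessions.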